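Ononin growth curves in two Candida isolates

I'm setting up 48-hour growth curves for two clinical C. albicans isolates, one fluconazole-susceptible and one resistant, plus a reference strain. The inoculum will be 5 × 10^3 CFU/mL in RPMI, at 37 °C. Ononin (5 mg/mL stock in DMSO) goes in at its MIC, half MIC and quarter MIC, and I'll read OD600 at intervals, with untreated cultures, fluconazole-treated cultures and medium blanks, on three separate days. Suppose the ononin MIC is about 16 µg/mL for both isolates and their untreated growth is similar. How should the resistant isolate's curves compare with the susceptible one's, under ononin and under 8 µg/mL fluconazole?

Let's first work out what goes in with the ononin, since DMSO can slow yeast by itself. Taking 5 mg/mL down to 16 µg/mL gives 0.32% DMSO, then 0.16% and 0.08% at the lower doses. We would generally need around 1% or more to see appreciable inhibition of C. albicans, so solvent is an unlikely explanation for any substantial effect. A matched vehicle well would document that.

Next we can ask whether fluconazole resistance carries over to ononin. Increased efflux could protect against both and leave some difference below the MIC. But substantial protection should raise the ononin MIC, and we have equal MICs and similar untreated growth. That leaves room for modest differences in lag or late regrowth, with no reason to expect a large one.

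The fluconazole dose matters a little more, because 8 µg/mL is the resistance breakpoint. An isolate with an MIC of exactly 8 would be noticeably inhibited, whereas one at 64 would barely respond. Either way, a susceptible isolate, with an MIC of 2 or less, faces at least four times its MIC, so we should still see them separate.

Under ononin, then, we expect the two isolates to give similar, dose-dependent curves. Growth should be strongly suppressed at 16 µg/mL, possibly with some recovery by 48 hours, delayed or reduced at 8 µg/mL, and closest to untreated at 4 µg/mL. Under fluconazole, the resistant isolate should grow much better, approaching its untreated curve if its MIC is well above 8 µg/mL. The susceptible isolate should stay low, perhaps creeping upward late because fluconazole is fungistatic and trailing growth is common.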